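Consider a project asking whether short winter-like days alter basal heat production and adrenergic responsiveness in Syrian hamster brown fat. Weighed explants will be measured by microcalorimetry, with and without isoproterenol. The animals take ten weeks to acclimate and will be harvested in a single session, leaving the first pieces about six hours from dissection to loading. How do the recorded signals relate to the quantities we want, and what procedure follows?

A vial's signal P is the blank P₀ plus tissue heat, so measured basal output is b = (P − P₀)/m for mass m. Write b = rB, where B is fresh output and r is the fraction surviving the wait. With measured stimulated output S, fold change is S/(rB). Any fall in r therefore understates the baseline and inflates the fold change.

In mouse brown fat, six hours on ice lowers r, to about one half even in BIOPS preservation buffer, while the isoproterenol response stays strong. A vigorous response thus cannot establish that r is near one. DMEM at 37 °C largely preserves the mouse baseline. For hamsters r is unsettled, and finding it requires fresh tissue.

Before spending the acclimated cohort, split fat from spare animals between iced and 37 °C DMEM for six hours. Run both with freshly dissected pieces and blanks, and calculate r = b(held)/b(fresh).

The warm portion is the one to expect near one, and a shortfall calls for shorter, staggered harvests. With that match in hand, hold the cohort's explants in 37 °C DMEM and load within six hours.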